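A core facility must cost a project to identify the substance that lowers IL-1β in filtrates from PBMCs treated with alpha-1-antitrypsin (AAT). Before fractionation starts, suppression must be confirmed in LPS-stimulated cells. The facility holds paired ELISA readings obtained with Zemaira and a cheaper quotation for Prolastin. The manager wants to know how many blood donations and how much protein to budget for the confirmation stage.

Suppression in these readings tracks the free Cys232 thiol of the AAT used. Each molecule has one cysteine, so protein concentration P with free fraction f supplies thiol concentration T = fP. At 4 mg/ml, P is about 77 µM for every brand, but f varies. It is high in Zemaira, purified with a reducing step, and low in Prolastin. Obtain it by fluorimetric assay after buffer exchange, as f = (measured thiol − blank) / P.

Now let d be the mean paired fall in IL-1β and s the standard deviation of those differences. For 80% power at two-sided 5% significance, n ≈ 7.85(s/d)², with a few more donors when n is small. Reusing Zemaira's d assumes comparable f. For thiol-poor material, expect d near zero, making n impractically large and leaving little activity to fractionate. ATP-triggered data cannot supply d either, since they favor oxidized AAT.

Evidence is sparse, and no validated curve converts f into d. Therefore, budget for thiol measurements and a pilot with a thiol-rich lot. Calculate n from that pilot, then order n × incubation volume per donor × 4 mg/ml, plus material for controls and losses.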